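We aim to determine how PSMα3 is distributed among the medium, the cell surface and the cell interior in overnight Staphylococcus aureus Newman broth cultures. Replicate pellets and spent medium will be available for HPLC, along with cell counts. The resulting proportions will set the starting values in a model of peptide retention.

The model will be restricted to two measured pools, PSMα3 in the medium and extractable surface PSMα3.

We will not calculate an interior pool as lysate minus wash. In these cultures, digesting with lysostaphin and adding 2% CHAPS leaves less PSMα3 in the cleared extract than washing whole cells recovers. The lysate is therefore not a total, and the subtraction would give a meaningless negative amount. Whether adsorption or proteolysis is responsible remains unsettled and does not affect this choice.

For the surface pool, 5 ml of culture will be pelleted at 2,300g for 20 minutes. Intact cells will be vortexed for 10 minutes in 300 µl of 6 M guanidine hydrochloride, then removed at 20,400g for 5 minutes. Wash and medium will be quantified against standards and converted to amounts per millilitre of original culture.

The retention index will be S/(S + M), where S is the wash amount and M is the medium amount. Washing may be incomplete, so we will fit this as an index of extractable peptide and omit the intracellular term.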